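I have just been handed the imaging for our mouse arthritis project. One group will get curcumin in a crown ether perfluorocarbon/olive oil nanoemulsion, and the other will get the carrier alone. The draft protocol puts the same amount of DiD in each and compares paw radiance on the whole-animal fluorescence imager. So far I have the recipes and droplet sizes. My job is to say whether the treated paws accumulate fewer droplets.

I could get darker paws with unchanged accumulation, because curcumin can suppress DiD within shared droplets, however distant their spectra. Its near relative DiR seems spared, so I'll try that first. Support for this is slim, so before dosing I'll make otherwise identical emulsions with and without curcumin for each dye, then image their dilutions at fixed settings. I'll divide loaded by drug-free signal, both background-subtracted, and choose a dye giving 1 within batch scatter. Failing that, I'll calibrate each emulsion separately, remembering that brightness could still shift in tissue.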